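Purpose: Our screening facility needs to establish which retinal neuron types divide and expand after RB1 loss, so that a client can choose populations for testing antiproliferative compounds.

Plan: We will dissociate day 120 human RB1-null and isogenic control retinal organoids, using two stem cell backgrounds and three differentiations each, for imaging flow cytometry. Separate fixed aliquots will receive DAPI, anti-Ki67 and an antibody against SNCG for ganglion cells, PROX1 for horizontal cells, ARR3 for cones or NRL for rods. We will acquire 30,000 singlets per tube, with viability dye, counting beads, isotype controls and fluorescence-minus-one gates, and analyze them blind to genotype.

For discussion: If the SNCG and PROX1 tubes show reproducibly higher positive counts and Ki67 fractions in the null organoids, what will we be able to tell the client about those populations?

SNCG and PROX1 identify ganglion and horizontal cells reasonably well in normal retina, where position helps us interpret them. After dissociation we have only the protein, and RB1 loss may change which cells make it. PROX1 already occurs in some cycling progenitors and other interneurons. By day 120 we also expect null organoids to contain proliferating cone precursors with disturbed differentiation, and these could express markers of other lineages. One expanding cone-like population could therefore raise both the counts and the Ki67 fractions in both tubes.

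Our ARR3 tube would not settle this, because it contains different cells. We could not tell whether an SNCG-positive cell also carried ARR3, and immature or transformed cones may have little ARR3 anyway. The images can confirm that PROX1 is nuclear and that an event is a single cell, but rounded, dissociated cells offer little morphological evidence of identity.

Several other explanations are well covered. The viability dye and staining controls make dead cells and gating background unlikely causes. Beads let us distinguish increased numbers from a shift in proportions, provided we count per organoid. Two backgrounds, repeated differentiations and blinding argue against a peculiar line, batch or analyst. However, a change in marker expression caused by RB1 loss would reproduce across all of them.

Ki67 adds a smaller ambiguity. A true neuron lacking RB1 may reenter the cycle and then arrest or die, so it can stain without producing daughters. Higher counts would ordinarily support expansion, but here they could also come from more cells switching on the marker.

As planned, we could confidently tell the client that null organoids contain more SNCG-positive and PROX1-positive cells, with more of them in cycle. We could not say that ganglion or horizontal cells expand, and the client might otherwise screen the same population under three names. We consider that a substantial risk, though we cannot predict its size.

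Before recommending either population, we will add CRX and VSX2 in a shared exclusion channel to the SNCG and PROX1 tubes, to flag photoreceptor-lineage cells and progenitors. We will nominate them as likely ganglion or horizontal populations only if the increases in number and Ki67 persist among cells negative in that channel.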